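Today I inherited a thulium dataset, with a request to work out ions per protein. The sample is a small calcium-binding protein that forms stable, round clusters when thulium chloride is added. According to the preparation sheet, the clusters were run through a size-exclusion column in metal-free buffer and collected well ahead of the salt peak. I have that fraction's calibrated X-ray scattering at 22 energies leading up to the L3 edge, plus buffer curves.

Can I assign all the thulium to protein? I couldn't safely if these clusters were still bathed in excess lanthanide, because salt concentrated inside them would outlast background subtraction and need its own phase. But the column has already separated the free salt from them, so I can.

I'll keep the conventional homogeneous sphere, containing just protein·Tmₓ and water. I'll separate the nonresonant, cross and resonant contributions and fit all three, with thulium density equal to x times protein number density. Then I'll send back x as the purified clusters' stoichiometry.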